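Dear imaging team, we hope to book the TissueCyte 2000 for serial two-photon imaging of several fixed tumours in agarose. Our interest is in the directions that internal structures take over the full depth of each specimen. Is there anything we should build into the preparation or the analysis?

Please add spherical fluorescent beads, roughly 90 μm across, around each specimen. Such tumour stacks from this machine look well aligned, to about 20 μm between planes, yet stray laterally by up to a few hundred microns overall, imitating tilt.

Each bead's cross-sections should be concentric, so use their displacements to calculate every plane's x and y offsets, and chart these by depth. Remove offsets shared across the block, then check that beads you didn't fit have straightened. Report a tilt once a separate reference supports it.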